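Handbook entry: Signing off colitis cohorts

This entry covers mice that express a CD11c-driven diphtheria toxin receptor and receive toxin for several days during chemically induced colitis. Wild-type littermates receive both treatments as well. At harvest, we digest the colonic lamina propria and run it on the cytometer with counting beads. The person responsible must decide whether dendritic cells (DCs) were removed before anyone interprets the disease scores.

1. Base the decision on separate counts of conventional DC subsets. CD64+ inflammatory cells may rise above control levels during repeated dosing, leaving both MHCII+CD11c+ and CD11b+ totals undiminished despite effective depletion.
2. Stain for XCR1, CD11b, Mgl2, CD26 and CD64. These distinguish XCR1+ cDC1s and CD26-high cDC2s, including their Mgl2+ fraction, from CD26-low CD64+ cells. Draw the gates on colitic controls, because inflammation shifts marker levels.
3. Identify macrophages with several markers, and keep a count of all CD64+ cells. These populations overlap in the gut, and discarding them unseen would hide any expansion.
4. Compute 1 − (mean transgenic count / mean littermate count) for each subset. Use cells per colon, since an influx distorts percentages.
5. Add up the changes in non-overlapping subsets, including unclassified cells. This shows whether inflammatory gains cancelled conventional losses. The evidence for such cancellation comes from one lung model, so it needs checking in colon.
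6. Accept cohorts with clear conventional DC losses, recording them as having altered DC composition. Investigate dosing if cDC1s persist, because they should be sensitive to toxin.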